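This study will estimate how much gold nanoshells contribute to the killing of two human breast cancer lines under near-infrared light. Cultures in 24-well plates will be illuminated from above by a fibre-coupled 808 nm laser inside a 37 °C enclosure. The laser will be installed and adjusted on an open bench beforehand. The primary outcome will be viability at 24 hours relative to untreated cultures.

Power will be fixed inside the enclosure. In some mouse tumour cultures, a setting tolerated at room temperature damages particle-free cells at 37 °C, despite warming medium only about 2 °C on the bench. Whether human cells under this beam respond similarly is unknown, so we will check. Each line, without nanoshells, will receive graded powers at 37 °C for the full treatment time, with 24-hour viability compared against identically housed unirradiated wells. We will treat below the more sensitive line's first decline and estimate the nanoshell effect against laser-only wells in every run.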